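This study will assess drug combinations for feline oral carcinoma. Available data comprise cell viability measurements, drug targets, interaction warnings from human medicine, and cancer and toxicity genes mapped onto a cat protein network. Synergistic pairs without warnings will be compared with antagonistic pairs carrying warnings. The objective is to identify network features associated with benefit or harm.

Each pair's network position arises from its pooled targets, which can be near many gene sets simultaneously. Synergistic, unflagged pairs tend to lie closer to both cancer and toxicity genes, so raw separation will not represent risk.

We will instead propagate from targets by random walk with restart probability 0.5, retain non-seed genes above the probability elbow, and calculate positive-tailed preranked enrichment separately for disease and toxicity. Rank-sum tests will assess whether disease scores are higher in synergistic pairs and toxicity scores in adverse pairs. Both directions will be examined, because cardiotoxicity and neurotoxicity may remain reversed and applicability to cats is unestablished.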